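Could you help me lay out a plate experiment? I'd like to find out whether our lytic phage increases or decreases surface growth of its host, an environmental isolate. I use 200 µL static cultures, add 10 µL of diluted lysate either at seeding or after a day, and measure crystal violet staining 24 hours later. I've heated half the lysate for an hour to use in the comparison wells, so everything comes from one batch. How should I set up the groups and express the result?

Add a third group receiving 10 µL of plain medium at each treatment time, and make it your denominator. Lysate that no longer infects may still thicken biofilm, which would make gains look too small and losses too large. Dilute the live and heated stocks identically. For each independent run, subtract blanks and report 100 × (treated − medium) / medium twice, once for live stock and once for heated. Other groups' findings are inconsistent, so let the heated result show how far from neutral your own material is.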